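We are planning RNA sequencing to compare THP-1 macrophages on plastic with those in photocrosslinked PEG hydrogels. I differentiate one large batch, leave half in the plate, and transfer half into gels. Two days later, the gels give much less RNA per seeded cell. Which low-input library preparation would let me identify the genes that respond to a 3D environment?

Yields like these can arise when macrophages matured on plastic die after photoencapsulation, although poor extraction is also possible. Sequencing such samples could make injury look like a response to 3D culture, whichever kit you buy.

THP-1 monocytes can withstand the same radical chemistry much better. Put them into the gel undifferentiated, and afterward treat with 200 nM PMA for 72 hours, matching that treatment on plastic. This advantage has not held in every lab, so image live and dead cells and confirm macrophage markers in spare gels before making libraries.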